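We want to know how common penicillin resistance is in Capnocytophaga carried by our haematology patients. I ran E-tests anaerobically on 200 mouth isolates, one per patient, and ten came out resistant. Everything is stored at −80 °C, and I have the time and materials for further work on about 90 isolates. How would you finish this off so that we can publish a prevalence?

Most people would confirm the ten resistant isolates and put a confidence interval around 5%. Neither step addresses the likely error. Strips tend to read penicillin minimum inhibitory concentrations (MICs) low in anaerobically grown Capnocytophaga, so missed resistance would lie among your other 190 isolates, and an interval describes only sampling error. Half or more of the resistance could be hidden. The direction of this bias is better supported than its size, so you need to measure it yourself.

1. Draw 80 of the 190 susceptible isolates at random for agar dilution, and add the ten resistant ones. This choice matters most. Picking only borderline isolates would distort the estimate.

2. Pour Brucella agar with 5% sheep blood, hemin and vitamin K, containing doubling penicillin concentrations that span your breakpoint. Pour drug-free controls too.

3. Spot about 100,000 colony-forming units of each isolate and of your reference strains. Read after 48 hours without oxygen, continuing only if the drug-free controls grow poorly. Interpret both methods with the same breakpoint.

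4. Compare the paired results. At least 90% of MICs should agree within one doubling dilution, and at least 90% of categories should match. Note whether mismatches merely straddle the breakpoint.

5. Estimate prevalence as p + (1 − p)q. Here p is the number of confirmed strip-resistant isolates divided by 200, and q is the fraction of the 80 that prove resistant. If all ten are confirmed, this becomes 0.05 + 0.95q.

6. Calculate the very major error rate, meaning false-susceptible results divided by reference-resistant isolates. Because you sampled, use (1 − p)q divided by the estimated prevalence. The target is 3% or less.

7. Publish the estimate from step 5 as your main result, with the breakpoint, the sampling scheme and an interval that allows for the uncertainty in q.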